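When IBDNe estimates effective population size from identity-by-descent (IBD) segments in the highly recombining malaria parasite Plasmodium falciparum, the curve often dips or oscillates around 20 generations ago. This happens even with an accurate caller and a smooth simulated history, so reading the dip as a bottleneck risks inventing an event.

Segments from 20 generations ago average 2.5 cM, which makes it tempting to blame short segments. But in simulations of a shrinking population, part of the dip is caused by segments from immediate relatives, with a common ancestor under 1.5 generations ago. Removing these greatly reduces it, especially with hmmIBD and Refined IBD. Results differ between labs, so check the effect in your own setup.

Raising the minimum length from 2 to 4 cM retains those relatives' long segments. It smooths some callers' curves, but gives wide intervals or underestimates in older generations.

For phased haploid genomes at about 25 SNPs per cM, use hmmIBD, for which a 2 cM minimum works. It gives less biased estimates than hap-IBD, isoRelate, Refined IBD or phased IBD, though it is about 100 times slower than the fastest. Even after tuning, most of these alternatives oscillate and greatly inflate older estimates.

To check your setup, simulate a smooth history matching your sampling, recombination rate and markers, and save the genealogies. Remove true segments younger than 1.5 generations, and called segments overlapping them in the same pair. Run IBDNe on true and called segments, before and after removal.

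- If removal shrinks the dip, relatives are a possible source of a similar dip in your real data.
- If only called segments still give a dip, suspect calling errors. Prefer hmmIBD, since tuning human-oriented callers' marker-density thresholds helps only partly.
- If true segments still give a dip, suspect the estimator or sampling.

Don't count on the same benefit in growing populations, in other species, or with genotyping error.

Real data lack known segment ages. Pruning isolates until no pair shares over half its genome removes the closest relatives, but field curves still dip afterwards. The cause there is unknown: remaining relatives, real decline and population structure are all possible. If your simulations implicate relatives, try stricter pruning first. Its benefit isn't established, so compare thresholds against your simulated history.

Report the broad trend from an accurate caller, and call the dip a possible artifact. Claim a bottleneck or recovery only with independent evidence, even if the dip survives pruning and a longer cutoff.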